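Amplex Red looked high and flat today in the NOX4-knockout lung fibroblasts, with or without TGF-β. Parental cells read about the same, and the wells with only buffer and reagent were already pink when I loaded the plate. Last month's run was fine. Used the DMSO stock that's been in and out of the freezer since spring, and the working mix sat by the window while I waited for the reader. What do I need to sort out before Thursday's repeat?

Your Amplex Red has most likely oxidised, since the blanks were pink without cells. Window light is the main suspect, followed by the repeatedly thawed stock, with contaminated buffer a distant third. Today's plate tells you nothing about the knockout.

1. Dissolve a new vial in anhydrous DMSO at 10 mM and freeze single-use aliquots at −20 °C, dark and dry.
2. Before Thursday, compare old and new stock in old and fresh buffer without cells, reading immediately and after 30 minutes in the dark. High signal that follows the stock or buffer identifies the culprit. If all four stay low, it was the window. If all are high, replace the HRP and water.
3. Run a fresh 0 to 10 µM peroxide curve on that plate. You want nearly colourless blanks and a linear response, with the gain set so the top standard doesn't saturate.
4. On Thursday, make the mix only once the reader is free, and wrap it in foil. Use 50 µM Amplex Red and 0.1 U/mL HRP final, in HBSS without phenol red or serum.
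5. Read at about 540/590 nm every five minutes for 30 to 60 minutes at 37 °C, and compare blank-subtracted slopes normalised to cell number. Include catalase wells to confirm the signal is peroxide.

Check that parental cells respond to TGF-β before interpreting the knockouts.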